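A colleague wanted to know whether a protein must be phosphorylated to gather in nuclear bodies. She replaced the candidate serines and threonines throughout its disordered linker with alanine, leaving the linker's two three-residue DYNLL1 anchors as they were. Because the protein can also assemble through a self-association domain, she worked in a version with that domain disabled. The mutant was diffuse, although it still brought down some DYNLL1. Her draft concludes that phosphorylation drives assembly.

The conclusion is premature, because intact anchors do not guarantee intact binding. DYNLL1 holds about eight residues, and replacing a serine five residues before an anchor can loosen its grip. Defects at neighbouring motifs accumulate. With self-association disabled, the binding that remains may be too weak to support assembly, even though it gives a visible band.

She should rebuild the mutant, preserving each anchor, at least five residues before it and a small margin after it. Borderline sites should stay unchanged too. She should then mutate the preserved sites in separate constructs, singly and combined, keeping each single-motif test free of changes near the other motif.

All constructs need comparing with the parent and an anchor-disabled control for binding and assembly, still with self-association disabled. She should quantify partial binding losses and measure binding before and after kinase activation. Unchanged binding would point towards direct damage to the site, which she can check with unphosphorylated wild-type and mutant fragments.

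If the rebuilt mutant assembles, the sites it lacks are dispensable for assembly, though it says nothing about those retained.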